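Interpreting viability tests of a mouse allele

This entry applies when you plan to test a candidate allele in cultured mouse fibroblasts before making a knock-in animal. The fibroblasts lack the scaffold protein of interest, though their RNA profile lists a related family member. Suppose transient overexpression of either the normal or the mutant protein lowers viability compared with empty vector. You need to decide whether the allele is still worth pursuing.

Do not discard the allele on this result. When the normal protein is toxic, resemblance to it is no evidence of harmlessness.

One possible cause is the related protein. In human HeLa cells, wild-type JIP3 toxicity depends on the paralog JIP4, while the R578C variant stays toxic after JIP4 knockdown. The mechanism is unresolved. Your pair may behave differently, especially if the proteins do not associate or expression is lower, so check as follows.

1. Blot the fibroblasts for paralogs. If no relevant one is expressed, skip knockdown and try lower or inducible expression.
2. If one is present, set up empty vector, wild type and mutant, each with control siRNA and with paralog siRNA.
3. Deliver the siRNA first. The HeLa conditions are a starting point that may need adjusting for fibroblasts. Seed at 70% confluence and give 7.5 nM siRNA with RNAiMAX the following day. Add 1 µg/mL plasmid with Lipofectamine 2000 after 24 hours, leave overnight, and let the cells recover for 24 hours.
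4. Read viability and caspase-3/7 activity against the vector wells that received the same siRNA. Also compare the two vector groups directly, because cells lacking both proteins may die.
5. Verify by blot that the paralog is depleted and that construct levels match across conditions. Unequal expression can imitate a selective rescue.
6. Try two lower plasmid doses as well, and use one if it separates the constructs at matched expression. It is not established whether this works as well as knockdown.

If knockdown spares only the cells given wild type, confirm with an independent siRNA, retain the knockdown in the assay, and pursue the allele as a candidate toxic gain of function. If it rescues both, rescues neither or harms the vector cells, leave the allele unclassified and test it with inducible or endogenous expression.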